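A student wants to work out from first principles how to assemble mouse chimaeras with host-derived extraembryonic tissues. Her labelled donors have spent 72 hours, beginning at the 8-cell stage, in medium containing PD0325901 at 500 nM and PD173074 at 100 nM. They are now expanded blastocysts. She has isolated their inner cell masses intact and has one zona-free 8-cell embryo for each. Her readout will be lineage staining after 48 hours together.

Begin with what each partner can supply. A late inner cell mass cannot produce trophectoderm, so a normal blastocyst requires host cells to cover it completely.

Next ask what could prevent that covering. An untreated donor of this age has polarised primitive endoderm on one face. When that face points away from the host, it remains exposed, probably because trophectoderm cannot spread across another polarised epithelium. For such donors, it follows that the endoderm must be placed against the blastomeres.

That argument requires an endoderm layer. Primitive endoderm is specified by FGF signalling through MEK, and her medium blocked this pathway throughout the period of specification. Her inner cell masses therefore contain only epiblast, and all points of contact are equivalent.

Ordinary pairing follows. She should press each donor against a host in M2 with 300 µg/ml phytohaemagglutinin, rinse, and culture in plain KSOM under oil. At 48 hours, she should expect donor epiblast accompanied by host endoderm and enclosed in CDX2-positive host trophectoderm. Whether these embryos reach term remains untested.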